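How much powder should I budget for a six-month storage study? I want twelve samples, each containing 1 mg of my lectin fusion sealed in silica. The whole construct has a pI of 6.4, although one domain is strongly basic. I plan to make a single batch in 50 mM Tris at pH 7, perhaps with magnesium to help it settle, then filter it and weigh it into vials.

Budget about 45 mg plus spare, assuming 0.27 mg protein per milligram, but secure capture first. At your pI, Tris may yield no filterable powder despite that basic domain, and magnesium precipitate can leave most protein behind.

Try 50 mM glycine alone at pH 7.4, monitoring pH. Capture can be nearly complete, though evidence is sparse. Compare 1 mL reactions in glycine, Tris and Tris with 20 mM calcium chloride, including blanks. Spin, wash and calculate 1 − (protein mass in supernatant and wash)/(input mass). Scale up the best, and measure recovery before filling vials.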